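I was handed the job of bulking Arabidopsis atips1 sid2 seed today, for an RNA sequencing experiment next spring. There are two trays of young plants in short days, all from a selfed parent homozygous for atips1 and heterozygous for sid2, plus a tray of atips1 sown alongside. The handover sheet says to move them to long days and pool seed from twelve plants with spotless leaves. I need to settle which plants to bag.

Choosing by eye works only if heterozygotes develop lesions. I think of sid2 as recessive, but dominance belongs to a particular trait and background, and in atips1 one defective SID2 copy is enough to keep leaves clean.

That changes my arithmetic. A quarter of the family should be lesioned, half should be clean heterozygotes, and a quarter should be clean double homozygotes. Of twelve spotless plants, I would expect only four to be what I want. The other eight would put functional SID2 alleles into my pool, and lesions would return in the sequencing material.

I will therefore genotype the trays by PCR now, then move them together with the atips1 controls under identical light. I should not delay, because older plants form fewer lesions on induction. If known heterozygotes stay clean while controls reliably spot, dominance holds here. I want that confirmation because the evidence comes from just one allele combination.

I will also check that lesioned plants carry two functional copies. Only confirmed sid2 homozygotes get bagged, and I will harvest each separately.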